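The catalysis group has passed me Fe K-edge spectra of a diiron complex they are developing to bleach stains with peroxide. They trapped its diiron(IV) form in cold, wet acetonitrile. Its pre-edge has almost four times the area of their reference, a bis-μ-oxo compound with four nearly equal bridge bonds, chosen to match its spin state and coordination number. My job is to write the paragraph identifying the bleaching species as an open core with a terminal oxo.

Those four nearly equal bonds in the reference catch my eye. Matching spin and coordination leaves bridge asymmetry uncontrolled. If both bridges sit close to one iron in our catalyst, 3d–4p mixing could raise the area around fourfold with the ring intact. For now, I can write only that at least one iron is strongly noncentrosymmetric.

I will build symmetric closed, skewed closed, and open candidates, trying different terminal protonation states and hydrogen bonds to water. The fourfold figure rests on sparse protein calculations, so these ligands need their own numbers.

My main requests are EXAFS and Mössbauer spectra. As starting guides, I expect the irons about 2.8–3.0 Å apart in a closed ring and at least 3.2 Å apart after opening. For each candidate, I will combine both computed isomer shifts with the measured quadrupole splitting. A lone narrow doublet would count against the skewed ring, though a pair could come from either topology.

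Calibrated pre-edge shapes, energies, and areas will serve as further checks. I will name the species only if one candidate also fits the distance and the doublets.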